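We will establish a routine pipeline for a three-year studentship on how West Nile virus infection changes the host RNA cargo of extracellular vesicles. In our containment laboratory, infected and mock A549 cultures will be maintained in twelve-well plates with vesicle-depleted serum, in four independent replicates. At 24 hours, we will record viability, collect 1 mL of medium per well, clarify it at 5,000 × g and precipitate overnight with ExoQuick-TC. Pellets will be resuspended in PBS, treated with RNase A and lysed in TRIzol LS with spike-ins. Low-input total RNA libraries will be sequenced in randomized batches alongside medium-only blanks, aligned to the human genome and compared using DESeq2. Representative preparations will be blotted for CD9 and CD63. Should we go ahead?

Let's follow what actually lands in the pellet. ExoQuick precipitates particles with little selectivity, and West Nile virions are enveloped particles roughly 50 nm across. They will survive clarification at 5,000 × g and come down with the vesicles. By 24 hours, infected A549 cultures may be releasing plenty of them, so we risk comparing vesicles from mock wells with a mixture of vesicles, virions and subviral particles from infected wells.

Would our checks notice? CD9 and CD63 show that vesicles are present, but say nothing about purity. Medium blanks contain no virus, and the viral envelope protects its RNA from RNase A. Aligning only to the human genome then hides the viral reads. In a low-input library, those molecules could consume much of the sequencing, causing scarce host transcripts to drop out in one group. DESeq2 handles ordinary depth differences, but cannot recover molecules that were never sampled. Any host RNA carried in viral particles would also be counted as vesicle cargo, although I am less sure that contribution is large.

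Protein-bound RNA raises a related problem. Infected cells can leak ribosomes and other complexes before viability falls much. These can precipitate too, and RNase alone may not digest the RNA they shield, giving us reproducible host changes unrelated to vesicles. By comparison, serum background is reasonably covered by depletion and blanks, and batch effects by randomization.

I would not adopt this as the routine pipeline yet, because I am quite sure virions will co-precipitate and think the risk of misleading results is substantial. First, we should replace precipitation with CD9/CD63 immunocapture, piloted at a sufficient culture volume, confirming virion depletion through envelope protein and viral read counts. Size separation alone is unlikely to suffice. Second, we should treat the eluted vesicles with proteinase K before RNase. Our conclusions would then apply to the captured vesicle population.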